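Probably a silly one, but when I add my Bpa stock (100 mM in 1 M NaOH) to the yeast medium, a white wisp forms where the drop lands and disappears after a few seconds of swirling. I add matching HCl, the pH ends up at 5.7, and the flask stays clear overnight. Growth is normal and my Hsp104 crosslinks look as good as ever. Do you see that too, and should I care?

That wisp is normal, and you don't need to change anything. Bpa is very soluble in strong base but only sparingly soluble near neutral pH. Where the drop lands, the pH falls while the Bpa is still concentrated, so a little comes out and then redissolves as you dilute it. The local burst of alkali can also briefly precipitate magnesium and calcium phosphates from the medium, which looks much the same and is equally harmless once it clears.

A flask that stays clear overnight at pH 5.7, with normal growth and good Hsp104 crosslinks, tells you that the Bpa is in solution and reaching the cells. At the usual 1 mM, your NaOH and HCl only add about 10 mM salt, which yeast won't mind.

Keep adding the stock slowly while swirling, ideally to medium at room temperature or 30 °C, and finish the acid addition before the cells go in. For a large batch, a stir bar makes this easier.

I'd only pay attention if the cloudiness persisted or crystals settled out, which is most likely in cold medium or if you push the Bpa concentration higher. In that case, check the pH, then warm and stir until it clears. Otherwise, carry on as you are.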